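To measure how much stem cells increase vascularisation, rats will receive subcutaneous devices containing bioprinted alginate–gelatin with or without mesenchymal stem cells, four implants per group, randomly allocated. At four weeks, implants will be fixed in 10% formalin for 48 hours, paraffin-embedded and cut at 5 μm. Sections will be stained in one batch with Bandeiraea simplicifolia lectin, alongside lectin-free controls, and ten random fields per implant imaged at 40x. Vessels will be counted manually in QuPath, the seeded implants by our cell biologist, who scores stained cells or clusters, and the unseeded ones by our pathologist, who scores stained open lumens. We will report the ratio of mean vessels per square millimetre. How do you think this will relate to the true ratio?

Let's follow a host endothelial cell into the implant. It migrates, joins a sprout and may eventually line a lumen, which can collapse when we excise the tissue. In any of these states it can bind lectin, as can some macrophages drawn to the alginate. In a seeded implant, we count all of these. In an unseeded one, we count the same cell only if it borders an open lumen in that section.

That difference is likely to be large, because sprouts, collapsed capillaries and macrophages could easily rival or outnumber open vessels. Random fields and lectin-free controls cannot reveal it, since the staining is real and the counting rule changes exactly with treatment.

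Our cell then spends 48 hours in formalin and passes through paraffin. We might lose some staining, but its sugars generally survive, and both groups share the processing, so this should barely move the ratio.

We should expect the reported ratio to overestimate the true one, possibly showing a benefit where none exists. We can fix this by recounting the same images, coded and mixed, under one definition, such as a lectin-lined lumen, with each observer scoring both groups.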